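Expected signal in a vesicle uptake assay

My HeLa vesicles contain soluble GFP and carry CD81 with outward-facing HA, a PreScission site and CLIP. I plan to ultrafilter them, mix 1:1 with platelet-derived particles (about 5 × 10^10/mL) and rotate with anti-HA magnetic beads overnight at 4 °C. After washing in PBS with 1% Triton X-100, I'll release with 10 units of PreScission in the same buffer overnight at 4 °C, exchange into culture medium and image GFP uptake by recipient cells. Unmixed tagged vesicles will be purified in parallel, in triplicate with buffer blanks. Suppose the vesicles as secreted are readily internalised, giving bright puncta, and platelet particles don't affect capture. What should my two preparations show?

Let's draw the vesicle as a lipid bilayer with CD81 through it and soluble GFP inside. The beads hold the CD81, but we image the GFP, and only an intact membrane keeps the two together. Now we can follow that membrane through each step.

Ultrafiltration, bead capture and two cold nights may cost us some yield or cause some aggregation. PreScission recognises a specific sequence, so it should cut the tag while largely sparing other surface proteins. These steps might shift uptake modestly, but they are unlikely to abolish a bright signal.

Then we reach the wash buffer. Triton X-100 at 1% is roughly 60 times its critical micelle concentration and is a standard way to lyse vesicles. We use it for the washes and again overnight during release. Could the cold protect us? Some cholesterol-rich and tetraspanin-rich membrane resists solubilisation at 4 °C, but a surviving patch is not a sealed compartment. We would need a substantial fraction of vesicles to stay impermeable to a 27-kDa protein all night, which is very unlikely. Most GFP will escape and be discarded with the washes, while the beads retain CD81 and associated fragments. The protease will still release those, so a CD81 blot or CLIP label could suggest a successful purification. Exchanging into medium cannot restore the lost contents, and any Triton carried over could also injure the recipient cells.

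We should therefore expect both the mixed and unmixed preparations to show few or no GFP puncta, close to the buffer blanks. Their agreement would tell us nothing about uptake. To get the bright, similar signals we wanted, we should wash and cleave in detergent-free buffer, confirm that the eluted GFP remains particle-associated, and include ultrafiltered vesicles that never met the beads as a positive control at matched GFP input.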